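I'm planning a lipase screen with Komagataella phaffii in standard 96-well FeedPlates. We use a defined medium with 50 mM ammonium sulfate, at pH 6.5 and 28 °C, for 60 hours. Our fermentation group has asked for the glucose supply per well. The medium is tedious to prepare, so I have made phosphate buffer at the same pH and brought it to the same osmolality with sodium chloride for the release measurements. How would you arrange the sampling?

Make extra medium first, because the liquid you choose matters more than the schedule. Yours contains 100 mM ammonium. Measurable delivery from the standard silicone drops to about half by 20 mM and then stays level, so your buffer would promise the fermentation group roughly double the real feed. A reaction between ammonia and glucose within the matrix is suspected, but not established.

Fill uninoculated wells with full medium and shake them at 28 °C. Harvest three fresh wells at each of 4, 12, 24, 36, 48 and 60 hours. Track evaporation by weight, and multiply each glucose concentration by the remaining volume.

Fit mass against time as m = v × t + m0, leaving out any saturating points beyond about 13 mg. Send your colleagues both the rate v and the starting burst m0. During the screen, check that residual glucose approaches zero and oxygen transfer settles on a low plateau.

If you later switch to the high-release silicone, measure a new curve. That formulation is nearly indifferent to ammonium, pH and osmolality.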